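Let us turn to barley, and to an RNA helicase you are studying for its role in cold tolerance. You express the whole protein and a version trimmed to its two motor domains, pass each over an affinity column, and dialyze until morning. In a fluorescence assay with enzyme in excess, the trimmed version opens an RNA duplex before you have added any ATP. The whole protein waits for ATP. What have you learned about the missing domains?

You have learned little so far, because you know only what you pipetted. The protein was made in cells containing millimolar ATP, and a trimmed motor may hang on to nucleotide that its longer relative sheds. Treating them identically does not make them equally empty.

So go to the spectrophotometer, blank with dialysis buffer, and divide each sample's absorbance at 260 nanometers by that at 280. Protein alone gives roughly 0.6. If the short version is nearer 1, something probably came along with it.

Now comes the decisive part. Keep changing the dialysis buffer until the ratio flattens near 0.6, and make sure on a gel that the protein survived. A stubbornly high reading could mean bound RNA. Then test equal amounts from before and after, with and without ATP. If the enzyme now needs ATP, retained nucleotide is your leading explanation. If nothing revives it, suspect damage. If it still works unaided, consider ribonuclease or passive melting.

The precedent is slim and indirect, and may not extend to RNA helicases. Mass spectrometry of a denatured extract can tell you what yours carries.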